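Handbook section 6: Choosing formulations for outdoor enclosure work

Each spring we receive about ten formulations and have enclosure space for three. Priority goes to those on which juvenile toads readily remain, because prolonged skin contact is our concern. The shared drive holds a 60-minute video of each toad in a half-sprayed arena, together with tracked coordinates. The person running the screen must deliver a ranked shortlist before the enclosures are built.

Ranking by occupancy in the existing videos is customary, but it can make avoided and tolerated products look alike. Both may score around 50% before toads have chosen resting places.

1. Mark one-hour nulls as unresolved. Their confidence intervals cover that hour alone and cannot exclude strong avoidance later.

2. Record again for about 24 hours, with infrared at night, because duration most affects the ranking. Aim for more than 16 toads per product, as individuals differ widely.

3. Score one frame every 15 minutes. This saves work while scarcely altering the mean.

4. Omit the boundary strip, where contact is ambiguous, and calculate 100 × treated frames / (treated frames + clean frames) per toad.

5. Test against 50% with Wilcoxon signed-rank tests, controlling the false discovery rate because many products are screened.

6. Confirm visits to both sides and extend runs whose cumulative occupancy still drifts, since no minimum duration is established.

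7. Shortlist by highest full-day occupancy, allowing for uncertainty. Do not call the others safe, because arena avoidance may not carry over outdoors.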